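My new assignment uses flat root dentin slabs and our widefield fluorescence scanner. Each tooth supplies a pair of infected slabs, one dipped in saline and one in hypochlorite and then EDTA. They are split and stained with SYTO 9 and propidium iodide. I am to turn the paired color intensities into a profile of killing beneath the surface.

Pairing will not cancel damage that only one slab receives. Hypochlorite, more so with EDTA, can redden sterile dentin in a fading profile resembling bacterial death, whichever instrument records it. My red/total values may overstate killing.

I will exclude hypochlorite when preparing slabs. Since published support is sparse, I will also scan fully treated, uninfected slabs at identical settings and depths. If they glow and this scanner cannot distinguish cells in tubules from stained matrix, I will mark the profiles as confounded and measure survival by culture.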